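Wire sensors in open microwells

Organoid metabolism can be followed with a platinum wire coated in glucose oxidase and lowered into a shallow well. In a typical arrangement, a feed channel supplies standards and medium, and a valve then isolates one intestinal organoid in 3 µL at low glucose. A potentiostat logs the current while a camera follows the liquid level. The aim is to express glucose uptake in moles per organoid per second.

Closing the valve removes the washout on which calibration depended. The wire detects enzymatically generated hydrogen peroxide, and in so small a well this product can take hours to clear. Reading current as glucose can then hide most of the depletion. The severity varies between instruments, making the first step decisive.

1. Add a second wire coated with enzyme-free hydrogel, and prepare wells without organoids. Record at the working volume, concentration, and duration. If the second wire's signal is relatively small and the blanks are accurate after allowing for evaporation, use direct calibration. If peroxide is substantial, continue.

2. Measure the calibration slope S before and after each run, because peroxide damages the enzyme.

3. Close the valve on a peroxide-only solution and fit its decay to obtain the clearance constant kP.

4. Record each organoid until the slow decay is evident, usually for hours.

5. Convert liquid level to volume and fit V(t) = V0 − Et, where E is the evaporation rate. Correct the background-subtracted current I using y = I·V/V0.

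6. Represent the glucose amount by dg/dt = −kg and the peroxide amount by dp/dt = kE·g − kP·p. With y proportional to p, fit y = a·exp(−kP·t) + c·exp(−kt). The measured kP tells you which exponent is which.

7. Estimate the enzyme constant as kE ≈ S/(F·V0), where F is Faraday's constant. This applies to a thin coating collecting half its peroxide at two electrons per molecule. The organoid's constant is kS = k − kE.

8. From the starting concentration C0, calculate C(t) = C0·exp(−kt)·V0/V(t). Uptake equals kS·C(t)·V(t).

Expect similar kP values in similar wells, and less peroxide where an organoid is present. Complex fitted exponents suggest transport delays, so treat their real parts as rough or simulate diffusion of both species.

The model assumes good mixing, linear response, and first-order uptake, and it omits cellular peroxide removal. Evidence for its accuracy is sparse. Confirm absolute rates by assaying the well contents.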